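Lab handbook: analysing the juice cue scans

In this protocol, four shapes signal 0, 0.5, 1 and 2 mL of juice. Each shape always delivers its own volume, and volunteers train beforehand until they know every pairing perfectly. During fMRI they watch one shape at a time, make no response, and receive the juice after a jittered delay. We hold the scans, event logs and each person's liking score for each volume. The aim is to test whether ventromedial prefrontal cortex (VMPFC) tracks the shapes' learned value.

A hasty result from a learning task can label VMPFC activity as value when it reflects confidence. That happens when people choose between uncertain options and feel surer of being right as the chosen value rises. Here, volunteers watch fully learned cues and decide nothing. There is no choice to be confident about, and the smallest volume is as certain as the largest. The ordinary value analysis is appropriate, and confidence ratings need not be added.

1. Correct the images for motion and distortion, and inspect VMPFC coverage. This region lies near the sinuses and often loses signal.
2. Assign each shape the participant's liking score for its volume, because more juice is not equally attractive to everyone. Training is complete, so these values can stay fixed across trials.
3. Build a general linear model with separate events for shape onset and juice delivery. The jittered delay helps distinguish anticipating the juice from tasting it.
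4. Modulate shape onset by value, z-scored within participant and run. This separates the value slope from the average response to seeing a shape and removes differences in how people use the liking scale.
5. Convolve the regressors with the haemodynamic response and add motion parameters, since swallowing moves the head.
6. Average the value coefficient within an independently defined VMPFC mask. Selecting voxels from the same contrast would inflate the estimate.
7. Test the coefficients against zero with a one-sample t-test across participants, so that the inference extends beyond the people scanned.
8. Refit with one regressor per shape and plot the four estimates. This shows whether the response is graded or merely distinguishes juice from none.
9. Report a reliable positive slope as VMPFC tracking learned cue value. Keep the claim to anticipation, because that is what the protocol measures.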